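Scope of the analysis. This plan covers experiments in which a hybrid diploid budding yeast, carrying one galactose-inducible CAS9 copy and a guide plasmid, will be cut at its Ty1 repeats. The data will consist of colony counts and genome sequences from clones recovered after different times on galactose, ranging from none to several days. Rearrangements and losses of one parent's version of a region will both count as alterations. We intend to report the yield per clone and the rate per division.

Rates will come only from cells given 2 or 4 hours in liquid 2% galactose and then plated on glucose. Most cells survive that treatment. Days of induction kill nearly all cells of this yeast and leave survivors that have mostly lost CAS9, so elapsed time does not measure their exposure. Both treatments yield about three alterations per clone.

We will sequence derivatives that have lost the guide plasmid. The approximate rate will be mean events in pulsed clones minus mean events in uninduced clones grown with the guide. This assumes a single division and could run high if Cas9 outlasts the pulse.

Survivors of long induction will contribute to yield only. Those without CAS9 will be retained, with the event that removed it listed separately.

A collaborator asks, "Why do they end up without CAS9, and does the analysis hinge on that?"

The favored explanation is that cutting provokes the loss, which then spares the cell. Induction could also be selecting cells that were already altered and lacked the gene. Exposure is unknown in both cases, so we will calculate rates from pulses alone.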